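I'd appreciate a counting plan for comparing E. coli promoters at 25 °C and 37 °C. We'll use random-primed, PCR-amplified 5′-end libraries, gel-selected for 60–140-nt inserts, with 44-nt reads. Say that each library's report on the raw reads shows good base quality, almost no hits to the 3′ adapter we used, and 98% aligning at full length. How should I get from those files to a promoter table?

Align the reads at full length and count the genomic position of each read's first base, keeping the strands separate. For a reverse-strand alignment, that is the highest coordinate.

This approach loses information when short inserts come through a gel cut and their reads continue into adapter. Those reads fail to align, leaving some loci undercounted. In the libraries you describe, the raw reads have already been searched for the right adapter, almost none contain it, and nearly all align whole. Ordinary alignment is therefore the right choice, and you have no substantial pool of lost reads to recover.

When a read fits n locations, add 1/n at each, and keep a second column for uniquely mapped reads. Sum the 5′ counts around each promoter's start site on the appropriate strand, using the same windows at both temperatures. Make one row per promoter with counts for each library, then carry that table into your usual normalization and comparison of 25 °C with 37 °C.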